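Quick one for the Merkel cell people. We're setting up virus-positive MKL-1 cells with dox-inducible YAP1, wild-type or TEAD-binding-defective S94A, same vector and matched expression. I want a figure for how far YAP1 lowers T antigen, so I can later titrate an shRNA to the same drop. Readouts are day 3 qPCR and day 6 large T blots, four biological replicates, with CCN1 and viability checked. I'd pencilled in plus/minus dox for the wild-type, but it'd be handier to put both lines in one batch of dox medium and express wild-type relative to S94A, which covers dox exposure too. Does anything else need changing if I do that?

The number will become the target for an shRNA titration, so its denominator matters. Knockdown will be measured against cells with unperturbed T antigen, and the YAP1 figure needs an equivalent baseline. Wild-type with and without dox supplies one. Wild-type relative to induced S94A instead measures how much more T antigen falls when YAP1 can bind TEAD.

Those quantities agree only if S94A leaves T antigen unchanged and the two lines start at the same level. The first condition is plausible, since much of YAP1's transcriptional activity runs through TEAD, but the mutant retains its WW domains and other interactions, and overexpression could have effects through them. If, for illustration, wild-type lowered T antigen to 30 percent of baseline and S94A lowered it to 75 percent, their ratio would indicate a 60 percent drop when the actual drop was 70 percent. The shRNA would then be tuned too weakly.

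The second condition is also unestablished. Separately transduced and selected populations can differ in T antigen expression, and matching the vector and YAP1 level does not exclude that. Four replicates would reproduce any such offset. CCN1 confirms that the mutant fails to activate a TEAD target, but says nothing about other routes to the viral genes, while viability addresses only loss of cells.

Shared dox medium does control for drug exposure. That benefit can be kept without making the mutant the baseline, at the cost of a few wells and lanes.

Run both lines in the one batch of dox medium, but keep uninduced wells of each at both time points. Take the shRNA target from the day 6 large T ratio of induced to uninduced wild-type. If S94A stays flat on induction, a material dox effect is unlikely and that figure stands. If it shifts, test dox on parental cells and correct the target only for the change seen there.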